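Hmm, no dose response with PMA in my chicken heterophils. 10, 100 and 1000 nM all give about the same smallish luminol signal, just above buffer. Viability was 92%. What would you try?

I'd add horseradish peroxidase. Chicken heterophils essentially lack myeloperoxidase, which luminol largely depends on, so even well-activated cells give little light. Your viability is fine, and detection is probably the limit.

Try about 4 U/ml HRP with 50 to 100 µM luminol and a million cells per well, in HBSS with calcium and magnesium but no phenol red or azide. Use a white plate at 37 to 41 °C and read for an hour, starting immediately after adding PMA.

You may also be saturating the response at 10 nM, so run 0.1 to 1000 nM with matched DMSO. Use a fresh PMA aliquot, since it deteriorates in aqueous solution, and include opsonised zymosan as an independent stimulus.

One plate with and without HRP should separate these possibilities. A big gain with HRP points to detection, while a response to zymosan alone points to the PMA. If neither stimulus works, check that dilute hydrogen peroxide lights up your luminol and HRP, then stain a smear to confirm that you have mostly heterophils.

As a fallback, lucigenin at about 100 µM detects superoxide without peroxidase, and DCFH-DA fluorescence is widely used for these cells. Expect a more modest burst than mammalian neutrophils give either way.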